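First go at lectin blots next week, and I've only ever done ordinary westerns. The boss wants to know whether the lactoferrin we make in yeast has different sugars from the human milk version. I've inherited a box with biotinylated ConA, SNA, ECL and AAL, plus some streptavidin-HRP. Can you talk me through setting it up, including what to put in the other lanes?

Treat it as a western with lectin in place of primary antibody, but never block with milk, whose glycoproteins bind lectins.

1. Run 0.5 to 1 µg of each lactoferrin, with and without PNGase F treatment. Add RNase B (positive for ConA), fetuin (SNA), asialofetuin (ECL) and BSA (negative). Milk lactoferrin is your AAL positive.
2. Make five replicate blots, one per lectin and one for streptavidin alone. Check loading with Ponceau.
3. Block for an hour in 3% high-purity BSA in TBST, or a carbohydrate-free blocker.
4. Incubate for an hour with 1 µg/mL lectin in TBST containing 1 mM each of calcium and manganese chloride. Avoid PBS, which precipitates them.
5. Wash four times for five minutes, add streptavidin-HRP at about 1:10,000 for 30 minutes, wash again and develop.

Expect milk lactoferrin to bind SNA (α2,6 sialic acid), AAL (fucose), ECL (terminal galactose) and some ConA. Unless your strain is glycoengineered, the yeast version should bind ConA (mannose) but not SNA or AAL, and may smear upwards. It may also bind ECL despite lacking galactose, possibly through its mannose-rich glycans, though this isn't seen everywhere. If it does, only call it galactose if β1-4-galactosidase removes the signal, with asialofetuin as your digestion control.

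PNGase F should shift the bands down and remove most signal, though yeast O-mannose can leave some ConA binding. If everything lights up, cut the lectin fivefold. For actual structures, you'll need MS.

Your ECL is Erythrina cristagalli lectin, so label it clearly to avoid confusion with the chemiluminescence reagent.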